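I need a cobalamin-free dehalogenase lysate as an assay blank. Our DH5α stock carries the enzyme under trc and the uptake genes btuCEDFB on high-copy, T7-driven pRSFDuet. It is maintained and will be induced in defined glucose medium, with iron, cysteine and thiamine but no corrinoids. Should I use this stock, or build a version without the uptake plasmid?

A blank containing something supposedly switched off invites caution, because leftover function can produce real signal. The enzyme tPA, for instance, still cleaves small peptides while enclosed in certain liposomes. Likewise, in B12-supplemented DH5α, your helper can roughly double cobalt loading and activity without T7 polymerase, possibly through background transcription.

That gain requires something to import. Your medium has neither cobalamin nor a corrinoid precursor, and E. coli cannot build the vitamin from scratch. However much transporter the cells make, it cannot deliver any cobalamin, so removing the plasmid would not improve the blank. Use your existing DH5α stock, helper included, in the medium you describe.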